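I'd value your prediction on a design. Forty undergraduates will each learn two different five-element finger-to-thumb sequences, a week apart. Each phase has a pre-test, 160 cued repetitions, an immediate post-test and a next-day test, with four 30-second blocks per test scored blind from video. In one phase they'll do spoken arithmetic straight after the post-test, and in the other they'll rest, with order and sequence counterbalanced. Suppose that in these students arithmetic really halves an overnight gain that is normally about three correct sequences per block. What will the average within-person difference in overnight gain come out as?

I'd expect about 1.5 correct sequences per block in favour of rest, with overnight gains near 3 after rest and 1.5 after arithmetic.

I do wonder whether the first week could carry into the second, since students will know the task and the old sequence might help or hinder the new one. But each gain is measured from that phase's own post-test, so a head start mostly subtracts out. And if second-week gains are generally larger or smaller, counterbalancing puts that shift on arithmetic for twenty students and on rest for the other twenty, so it cancels in the mean. To bias the average, the first condition would have to alter consolidation of a different sequence a week later, and do so differently for arithmetic and rest. That seems unlikely after a brief bout of sums.

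That leaves ordinary sampling noise. If individual differences have a standard deviation of roughly 3, which is my guess, forty students give a standard error near 0.5. So your average should probably land between 1 and 2.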